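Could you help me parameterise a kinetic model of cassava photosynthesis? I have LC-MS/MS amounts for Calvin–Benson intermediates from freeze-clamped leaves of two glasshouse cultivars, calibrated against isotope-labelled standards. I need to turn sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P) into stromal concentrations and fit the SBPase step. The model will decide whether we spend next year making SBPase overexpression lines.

Most people would divide each amount by stromal volume and start fitting. In cassava, that could roughly double the substrate assigned to SBPase and make the enzyme look sluggish. About half the SBP signal may take no part in photosynthesis, being either a separate pool or an indistinguishable compound. Your standards reveal neither.

Get the active amounts first. Give both cultivars humidified air with ambient-level ¹³CO₂ at growth light and temperature. Freeze-clamp unshaded leaves from ten seconds to an hour, with unlabelled controls. Measure all isotopologues, correct for natural abundance, and confirm that S7P and other intermediates label strongly.

At the plateau, multiply SBP and S7P each by its own 1 − m₀, where m₀ is the wholly unlabelled fraction. Do this separately for each cultivar, then convert to concentrations. This assumes that active molecules turn over completely and the rest stay unlabelled, so report fits using total SBP, corrected SBP and no SBP.

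If SBPase stands out only with total SBP, don't commit the year on that basis. Otherwise it is a candidate, to be tested by measuring assimilation after altering its activity.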